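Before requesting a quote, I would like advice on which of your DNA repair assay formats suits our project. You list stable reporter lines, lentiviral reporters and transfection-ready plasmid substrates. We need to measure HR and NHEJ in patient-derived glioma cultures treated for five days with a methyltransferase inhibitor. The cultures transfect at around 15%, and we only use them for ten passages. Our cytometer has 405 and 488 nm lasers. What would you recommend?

We recommend the lentiviral HR and NHEJ reporters, with I-SceI also delivered virally. This avoids your low transfection efficiency, and selected pools can usually be ready within two or three passages.

1. Transduce early cultures at an MOI of about 0.3, using separate pools for each pathway. Select and freeze stocks without cloning.
2. Choose GFP reporters and a BFP marker for I-SceI, which suit your lasers. Avoid mCherry, which is poorly excited at 488 nm.
3. Treat for five days, introduce I-SceI, and read GFP among BFP-positive cells 72 to 96 hours later, maintaining the drug. If five days is the total exposure, introduce I-SceI on day two.
4. Include drug and vehicle controls without I-SceI for each reporter, since any added background can hide inhibition, and with constitutive GFP, because methyltransferase inhibitors can alter reporter expression. Check the cell cycle too, since slower growth lowers HR.

Non-replicating plasmid substrates are better for cultures that transduce poorly, silence the reporter or show appreciably more GFP with the drug alone. Introduced already cut after treatment, with a cotransfection marker and parallel intact controls, they are workable at 15%, although they don't measure repair in native chromatin. Stable lines are mainly useful for preliminary dose finding.

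In your quote request, include the number of cultures and any existing antibiotic resistance or fluorescent labels, and ask us to confirm reporter colours and viral I-SceI availability.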